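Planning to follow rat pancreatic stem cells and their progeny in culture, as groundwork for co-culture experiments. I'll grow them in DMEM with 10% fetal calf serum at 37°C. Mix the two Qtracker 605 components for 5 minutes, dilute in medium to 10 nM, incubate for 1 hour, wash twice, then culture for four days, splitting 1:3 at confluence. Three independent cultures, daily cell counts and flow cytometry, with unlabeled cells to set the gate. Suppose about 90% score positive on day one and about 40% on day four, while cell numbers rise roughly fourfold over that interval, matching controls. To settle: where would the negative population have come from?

The cytometer detects quantum-dot fluorescence above an autofluorescence gate, so a negative score means only that a cell holds too few dots. The dots are loaded once and never replenished. Fourfold growth represents two doublings, cutting the average load to a quarter. Because dots sit in vesicles that are inherited unevenly, some daughters receive much less, and export or degradation could lower the signal further. Cells initially within a few fold of the gate would readily fall below it.

Could the original negatives have taken over instead? Of 100 starting cells, 10 are negative, whereas 240 of the eventual 400 are. Those 10 would need to expand 24-fold in three days while the labeled cells failed even to double. That is implausible given overall growth matching controls. At equal growth rates they supply only 40 negatives, and splitting should not alter the proportions.

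Most day-four negatives, roughly 200 of every 240, would therefore be descendants of labeled cells whose signal has dropped below detection. No distinct population is needed, and the daily histograms should show fluorescence sliding downward. In co-culture these cells would be mistaken for the unlabeled partner, so tracking over this period needs a heritable marker, such as stably expressed GFP.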